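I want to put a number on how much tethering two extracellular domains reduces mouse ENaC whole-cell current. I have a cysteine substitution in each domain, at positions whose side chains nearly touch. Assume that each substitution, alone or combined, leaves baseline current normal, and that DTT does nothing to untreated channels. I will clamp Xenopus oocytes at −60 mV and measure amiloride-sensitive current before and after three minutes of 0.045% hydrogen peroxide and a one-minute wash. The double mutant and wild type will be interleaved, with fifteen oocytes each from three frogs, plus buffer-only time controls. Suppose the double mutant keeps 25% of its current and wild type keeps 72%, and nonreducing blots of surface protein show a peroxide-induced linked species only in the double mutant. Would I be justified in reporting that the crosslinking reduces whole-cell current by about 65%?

Dividing 0.25 by 0.72 gives about 0.35, so 65% is the right figure for the additional loss in the double mutant, provided the background effect of peroxide acts independently and proportionally. Your time controls cover rundown, interleaving spreads differences between frogs across both groups, and amiloride subtraction removes most of any leak that peroxide induces. Normal baseline currents also make it unlikely that the substitutions have seriously disturbed the channel.

Does all of that additional loss come from the tether? Peroxide first converts a cysteine thiol to sulfenic acid. That can react with a neighboring thiol to form your disulfide, but it can also oxidize further to sulfinic or sulfonic acid. At 0.045%, you are applying about 13 mM peroxide, enough to make this a real possibility. It would place a bulkier, negatively charged group at a tight interface between domains, which could reduce current without linking anything. Wild type lacks these cysteines and cannot correct for that, and normal currents before oxidation say nothing about it.

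The closeness of the side chains favors the disulfide, and your blot shows that some forms. It does not show that the linked channels account for the lost current. If some channels are linked and others are inhibited by overoxidation, you could see the same band and the same 25% even with a harmless tether. Your figure would then assign two different chemical effects to one cause.

DTT separates them, because it breaks disulfides but does not reduce sulfinic or sulfonic acids, and you know that it leaves untreated channels alone. I would apply it after the peroxide wash in both groups, and also run each single mutant through the same sequence to see whether either cysteine confers sensitivity by itself. If the singles behave like wild type and DTT restores the double mutant to the similarly treated wild-type level, you can attribute about 65% to crosslinking under these conditions. I think the tether probably contributes, but for now the number should be reported as additional peroxide inhibition in the double mutant.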